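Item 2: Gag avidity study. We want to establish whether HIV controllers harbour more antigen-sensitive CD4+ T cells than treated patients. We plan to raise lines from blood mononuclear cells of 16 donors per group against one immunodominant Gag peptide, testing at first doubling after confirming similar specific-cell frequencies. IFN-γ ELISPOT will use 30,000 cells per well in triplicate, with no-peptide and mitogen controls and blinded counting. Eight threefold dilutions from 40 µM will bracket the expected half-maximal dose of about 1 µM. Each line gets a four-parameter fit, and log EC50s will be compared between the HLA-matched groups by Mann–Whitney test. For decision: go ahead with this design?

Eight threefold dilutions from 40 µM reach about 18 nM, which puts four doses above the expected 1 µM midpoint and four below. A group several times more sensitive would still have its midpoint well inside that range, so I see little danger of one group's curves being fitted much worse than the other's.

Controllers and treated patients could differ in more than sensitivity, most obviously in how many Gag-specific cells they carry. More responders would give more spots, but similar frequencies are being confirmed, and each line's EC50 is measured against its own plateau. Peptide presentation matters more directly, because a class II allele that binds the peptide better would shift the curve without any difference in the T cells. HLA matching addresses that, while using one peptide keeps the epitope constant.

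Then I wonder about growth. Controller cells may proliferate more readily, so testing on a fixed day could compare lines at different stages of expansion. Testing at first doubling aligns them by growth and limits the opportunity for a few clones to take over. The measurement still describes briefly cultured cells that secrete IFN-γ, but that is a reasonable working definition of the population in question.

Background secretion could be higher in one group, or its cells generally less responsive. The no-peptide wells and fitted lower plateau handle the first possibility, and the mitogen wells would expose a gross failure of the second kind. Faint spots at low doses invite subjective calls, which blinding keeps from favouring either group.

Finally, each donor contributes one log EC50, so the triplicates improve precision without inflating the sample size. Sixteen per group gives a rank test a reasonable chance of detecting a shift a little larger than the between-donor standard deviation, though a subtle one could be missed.

But would more sensitive cells necessarily show up as a shift? Each line is a mixture of clones, and its midpoint mostly reflects the majority. Suppose, for illustration, that a tenth of a controller's responders had a midpoint of 1 nM and the rest 1 µM, with unit slopes. Half the total response would be reached when the majority was four-ninths activated, at 0.8 µM. Cells a thousand times more sensitive would have moved the EC50 by only 20%.

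At 18 nM those cells would still be almost fully active, and the fit could absorb them into its lower plateau. At 1 nM, however, that line would give about 5% of its maximum, against 0.1% without them. Controllers may have no such minority, but this design could miss one if they did.

I would revise the design before starting. Add doses of 3, 1, 0.1 and 0.01 nM, and compare groups by Mann–Whitney on the lowest dose that remains above a prespecified background threshold, keeping EC50 secondary. Since that endpoint also depends on signal and noise, check that backgrounds and maximal responses are comparable.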